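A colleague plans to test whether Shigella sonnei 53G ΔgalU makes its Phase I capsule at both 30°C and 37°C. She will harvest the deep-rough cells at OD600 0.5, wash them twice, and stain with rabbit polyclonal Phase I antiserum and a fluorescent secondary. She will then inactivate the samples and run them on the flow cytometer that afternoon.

Fix the cells as soon as they are collected, ahead of both washes. They should go into 0.5% formalin in PBS at 2 × 10^7 CFU/mL and be agitated overnight at room temperature. Prepared this way, the mutant binds her antiserum strongly without losing specificity.

As drafted, the plan stains live cells, whose poor and fluctuating signal could pass for a temperature effect or a missing capsule. Formalin at the end would come too late to help. She should fix both cultures overnight and move washing, staining and cytometry to the following day.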